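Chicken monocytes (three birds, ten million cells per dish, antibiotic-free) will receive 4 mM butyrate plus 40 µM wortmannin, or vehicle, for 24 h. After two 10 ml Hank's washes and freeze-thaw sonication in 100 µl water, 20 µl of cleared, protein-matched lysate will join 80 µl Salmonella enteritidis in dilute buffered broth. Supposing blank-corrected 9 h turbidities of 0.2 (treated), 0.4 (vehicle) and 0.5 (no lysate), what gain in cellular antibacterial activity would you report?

Turbidity reports light scattered by bacteria, so any growth inhibitor in the lysate could lower it. If the monocytes had gained nothing, treated and vehicle lysates should both read about 0.4, unless the drugs themselves carried over.

Two 10 ml washes, each leaving roughly 100 µl, dilute the medium about ten-thousandfold. Intracellular drug matters more, but ten million cells occupy only roughly 3 µl. Even with no washout from that volume, lysis and assay dilution would leave about 25 µM butyrate and 0.25 µM wortmannin. Butyrate needs many millimolar to inhibit Salmonella in buffered broth, so even tenfold accumulation would fall well short. Wortmannin decays in medium, binds cellular proteins covalently and lacks its usual kinase target in bacteria.

Lysate could also supply nutrients to the dilute broth and mask inhibition, but protein matching should make that contribution similar in both groups.

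The result therefore supports increased cellular antibacterial activity. Treated lysate inhibits growth by 60%, against 20% for vehicle, a gain of 40 percentage points, or threefold greater inhibition at equal protein in this assay. Equivalently, turbidity is half that with vehicle lysate. These figures describe growth inhibition at 9 h and do not imply killing or three times as much antibacterial peptide.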